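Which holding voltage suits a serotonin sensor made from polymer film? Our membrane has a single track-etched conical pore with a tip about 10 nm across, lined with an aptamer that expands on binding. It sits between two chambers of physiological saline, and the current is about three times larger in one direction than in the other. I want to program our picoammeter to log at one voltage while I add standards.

The usual choice is the direction with more current, but that assumes binding scales conductance equally both ways. In a rectifying pore, the larger current may barely respond.

An expanding aptamer layer dilutes its fixed charge, weakening rectification, so the large current falls and the small one rises. The looser layer probably also lets ions move faster, lifting both. The changes therefore oppose each other in the conductive direction and reinforce each other in the resistive one.

Sweep both ways and hold at about 0.5 V in whichever direction passes less current. Its sign depends on how your chambers are wired. Plot (|I| − |Iblank|)/|Iblank| against concentration and expect a rise, finding the useful range from your standards.

This picture comes from limited work on pipettes, and cancellation may be less complete with your film's shape and surface charge. Before fixing the voltage, collect a full sweep for each standard and compare the fractional changes at both polarities. Rectification should weaken as serotonin increases, while a pore lined with scrambled DNA should stay unchanged.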